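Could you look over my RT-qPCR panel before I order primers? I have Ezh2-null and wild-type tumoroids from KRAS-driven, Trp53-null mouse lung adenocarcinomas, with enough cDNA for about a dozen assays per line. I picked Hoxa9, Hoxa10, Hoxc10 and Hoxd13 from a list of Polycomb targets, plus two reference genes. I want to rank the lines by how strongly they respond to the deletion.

Your RNA comes from tumoroids, yet every target is a Hox gene. In this cancer model, Ezh2 deletion raises Hox expression in monolayers, while tumoroids and tumors keep it off. Null tumoroids retain H3K27me3 at Hox and other master-regulator promoters, so your panel would probably rank noise.

Give most of those wells to lung-lineage genes that lose the mark, starting with Foxp2, and check that loss by ChIP-qPCR. Keep one Hox assay, reporting absent amplification as undetected without calculating a ratio. Establish deletion separately by blotting for EZH2 and total H3K27me3.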